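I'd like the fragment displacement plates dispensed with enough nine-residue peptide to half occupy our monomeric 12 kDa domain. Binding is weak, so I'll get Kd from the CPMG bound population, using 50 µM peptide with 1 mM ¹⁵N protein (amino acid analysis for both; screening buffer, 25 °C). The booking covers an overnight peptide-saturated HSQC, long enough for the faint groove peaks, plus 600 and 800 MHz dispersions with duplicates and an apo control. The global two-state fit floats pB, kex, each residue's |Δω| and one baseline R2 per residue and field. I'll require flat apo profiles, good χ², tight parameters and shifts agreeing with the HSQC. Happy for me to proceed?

With 50 µM peptide and 1 mM protein, the bound protein population cannot exceed 5%, and Kd depends on the free peptide left after subtraction. A Kd of 100 µM gives pB of about 4.5%, whereas a fitted value of 3.6% implies about 375 µM. A 20% error in population can thus move the dispensing concentration nearly fourfold.

Amino acid analysis limits concentration error, and matched buffer and temperature make the result transferable. Flat apo profiles would exclude detectable exchange in the free protein, while two fields help separate population from shift difference. What remains is whether the model describes the bound state.

The groove peaks are faint even with saturating peptide, although a 12 kDa domain carrying nine extra residues should give sharp signals. Incomplete saturation could explain this, but so could motion within the complex, which would give those residues a much higher bound-state R2. A single baseline per residue and field assumes that free and bound protein relax equally.

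If that motion is too fast for the pulse train to refocus, its contribution persists at the highest pulsing rates. The fit absorbs it into the baseline and can explain the reduced dispersion with a smaller pB and an altered kex. The curves may still give good χ², tight parameters and approximately correct shifts, and the apo control says nothing about motion confined to the complex. All the acceptance criteria could therefore pass with Kd overestimated, leaving the plates with too much peptide and reduced sensitivity to weak fragments.

A titration avoids this dependence because affinity comes from how the signal changes with concentration. Short HSQCs at roughly 100 µM protein can follow well-resolved peaks at the edge of the groove, whose small shift changes keep them nearest fast exchange.

Do not dispense from the CPMG population. Use the booking for a peptide titration in screening buffer at 25 °C, fit it allowing for ligand depletion, and dispense total peptide equal to that Kd plus half the assay's protein concentration.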